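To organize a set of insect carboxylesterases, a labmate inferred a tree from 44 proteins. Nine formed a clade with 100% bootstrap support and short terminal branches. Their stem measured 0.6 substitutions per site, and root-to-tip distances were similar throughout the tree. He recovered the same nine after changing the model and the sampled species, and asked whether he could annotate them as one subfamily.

Short tips on a long stem arise when a lineage accumulates many changes before its members diverge. Short branches deserve suspicion in a different arrangement, where the slowest sequences share a tiny stem and may simply have been left behind as faster ones attracted each other. His stem of 0.6 substitutions per site reflects substantial shared change, and the nine are as far from the root as everything else. Retained ancestral similarity therefore does not explain them. His routine checks suffice, and he can provisionally annotate the subfamily.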